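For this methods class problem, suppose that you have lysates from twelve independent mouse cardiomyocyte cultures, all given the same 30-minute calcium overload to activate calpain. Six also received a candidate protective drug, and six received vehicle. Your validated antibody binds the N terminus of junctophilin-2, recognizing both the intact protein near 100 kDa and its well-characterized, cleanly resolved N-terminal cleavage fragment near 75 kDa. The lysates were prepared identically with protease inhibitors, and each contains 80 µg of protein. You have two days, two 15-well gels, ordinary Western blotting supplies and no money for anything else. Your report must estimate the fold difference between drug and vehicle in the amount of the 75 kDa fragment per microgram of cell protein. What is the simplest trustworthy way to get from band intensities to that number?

The tempting route is to run all twelve lysates, normalize the 75 kDa bands and divide the group means, so let's see where that could mislead us.

The fragment is made by calpain but can also be degraded, so less cleavage need not mean less fragment. That complicates any claim about protection, but we were asked only for its amount. For the same reason, we shouldn't divide by intact junctophilin-2, which falls as cleavage proceeds and would give us a different quantity. Band identity and overlap are settled by the validated antibody and clean separation, and identical preparation with inhibitors makes cleavage after lysis an unlikely source of bias.

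What nothing tells us is whether twice the fragment gives twice the signal. Membrane binding, antibody binding and detection can all saturate, and a strong chemiluminescent band can even fade as it exhausts its substrate. A shorter exposure fixes only detector saturation, so we need a dilution series on each blot.

We can afford that. Pooling 15 µg from each lysate gives 12 × 15 = 180 µg. A five-point series uses 2.5 + 5 + 10 + 20 + 40 = 77.5 µg, or 2 × 77.5 = 155 µg for both gels. Six samples, five standards and a marker occupy 6 + 5 + 1 = 12 lanes. Loading samples at 10 µg leaves room on the curve for bands stronger or weaker than the pool.

So we run three drug and three vehicle samples on each gel alongside that series. We read each background-subtracted band off its own gel's curve as micrograms of pool equivalent, divide by the micrograms loaded, and report the drug mean over the vehicle mean, with a confidence interval based on six cultures per group.

We can be fairly confident in that ratio, with two precautions. We confirm even loading and transfer with Ponceau, and we treat any band outside the curve's clearly rising range as a bound rather than extrapolating.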